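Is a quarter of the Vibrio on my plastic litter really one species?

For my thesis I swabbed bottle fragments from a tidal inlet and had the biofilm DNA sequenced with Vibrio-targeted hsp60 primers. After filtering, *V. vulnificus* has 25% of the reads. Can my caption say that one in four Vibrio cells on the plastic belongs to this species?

Write "25% of reads, probably overestimating its cell share." The truth could be around half that. *V. vulnificus* and *V. cholerae* tend to come out high, possibly because both chromosomes carry hsp60 and because primers favor some templates. Evidence is sparse, so measure your own bias instead of halving. Put equal counted numbers of cells of your main species through the entire workflow together. Divide each read share by its cell share to get an efficiency. Divide your biofilm shares by these efficiencies, rescale to 100%, and confirm the correction on uneven mixtures.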